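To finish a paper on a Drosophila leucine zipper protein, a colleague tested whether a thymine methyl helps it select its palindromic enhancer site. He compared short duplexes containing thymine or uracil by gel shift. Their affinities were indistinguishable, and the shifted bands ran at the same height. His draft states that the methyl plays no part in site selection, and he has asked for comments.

The data show only that uracil has little net effect on affinity. A protein deprived of a methyl may reshape the DNA and recoup the loss, and a local distortion need not move a shifted band. This explanation rests on little evidence and its frequency is unknown, but he can test for it.

The key addition is a comparison of cytosine with 5-methylcytosine. He should remake the site in duplexes of roughly 60 base pairs, long enough for footprinting, placing T:A, U:A, C:G or 5-methyl-C:G in a single half-site. All four need replicate affinity measurements, by competition with the labeled reference if any complex dissociates during electrophoresis.

These give two estimates of the methyl's value, RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)]. He should use 0.59 kcal/mol for RT at 25 °C and weigh both against the scatter among replicates.

He also needs DNase I footprints of the thymine, uracil and methylcytosine duplexes, each labeled at one end of one strand and digested both unbound and saturated. The unbound lanes come first, since a substitution can change cutting by itself. Protection over the unmodified half-site verifies that protein is bound. If uracil alters the pattern only in the presence of protein, his original measurement compared two different complexes and could not isolate the methyl.

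Should methylcytosine rescue binding and leave a normal footprint, the draft should instead report support for methyl recognition. It should stop short of claiming physical contact, because methyls also influence DNA shape. Should both cytosine duplexes lose specific binding, the test is inconclusive, as the protein may need other groups on the original pair. Only if both comparisons show no effect, binding remains specific and the footprints match should he call an important contact unlikely. Even then, he should note that DNase I does not detect every rearrangement.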